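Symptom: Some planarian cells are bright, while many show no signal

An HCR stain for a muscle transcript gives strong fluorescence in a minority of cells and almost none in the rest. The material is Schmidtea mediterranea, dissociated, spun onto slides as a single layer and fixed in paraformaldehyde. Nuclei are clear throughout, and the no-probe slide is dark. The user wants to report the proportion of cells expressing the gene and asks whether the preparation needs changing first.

**Likely cause.** The dark cells most likely do not express the transcript. A mixture of cell types should give this pattern for a muscle marker.

**What to rule out.** In whole worms, dark cells may instead be poorly labeled because they sit deep in fixed tissue. That problem is treated with DEEP-Clear S1 for 30 minutes at 37°C after bleaching, which improves brightness as well as reach, whereas proteinase K chiefly improves reach. These slides carry one layer of dissociated cells, all exposed to the reagents. Such cells stain well without S1, so neither treatment is called for.

**Action.** Score the existing slides, and prepare any replicates in the routine way.

1. Fix and permeabilize the cells as before, and rinse in SSCT (5× SSC with 0.1% Triton X-100).
2. Prehybridize for 30 minutes at 37°C, then hybridize at that temperature with your established probe concentration and time.
3. Keep your normal probe washes. Room-temperature washing can increase signal at a cost in stringency, but these positives are already strong.
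4. Rinse in SSCT, equilibrate in amplification buffer, and incubate with 60 nM of each hairpin overnight at room temperature in the dark.
5. Remove unbound hairpins with SSCT, post-fix if that is your practice, and counterstain the nuclei.
6. Mount in Fluoromount-G, 80% glycerol or ProLong Glass. Stay away from Scale S4, as it eliminates HCR signal.
7. Image several fields per slide without changing the settings, and use the no-probe slide to set the background threshold.
8. Segment on nuclei so that negative cells are included, exclude debris and clumps, and confirm a few fields by eye.
9. Divide the number of positive cells by the total scored. Report this as a proportion of recovered cells, since dissociation may not recover every type equally.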